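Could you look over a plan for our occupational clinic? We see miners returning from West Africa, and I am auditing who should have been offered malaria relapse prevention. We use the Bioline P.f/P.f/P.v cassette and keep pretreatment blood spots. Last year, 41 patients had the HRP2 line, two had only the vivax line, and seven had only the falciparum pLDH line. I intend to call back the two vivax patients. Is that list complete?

It may not be. Reclassify those seven as "malaria positive, species unresolved", without even a provisional falciparum label. The falciparum pLDH line can react with P. ovale and P. malariae, and that line alone appears to be their usual result. Your list could therefore miss ovale patients carrying dormant liver stages.

Send the seven spots for PCR covering all four species, and recall anyone with ovale to assess them for relapse prevention. Not every laboratory sees this cross-reaction, so compare the PCR answers with your cassette records to learn whether your clinic does.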